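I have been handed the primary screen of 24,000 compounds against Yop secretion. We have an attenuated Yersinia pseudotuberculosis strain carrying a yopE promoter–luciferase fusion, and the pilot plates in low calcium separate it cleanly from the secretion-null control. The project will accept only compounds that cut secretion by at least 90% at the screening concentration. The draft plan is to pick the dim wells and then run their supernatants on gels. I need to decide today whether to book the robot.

Screening by reporter and checking secretion afterwards can lose modest inhibitors. The promoter responds through feedback that seems to need a block of roughly 70% or more, so a 30–50% inhibitor may look inactive. If we wanted those, I would measure secretion in every well.

But we accept only a block of 90% or more, which should trigger the feedback. The compounds this blind spot hides are ones we would reject anyway. I will book the robot, run the reporter screen with a known strong inhibitor as a control, and confirm hits on gels.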